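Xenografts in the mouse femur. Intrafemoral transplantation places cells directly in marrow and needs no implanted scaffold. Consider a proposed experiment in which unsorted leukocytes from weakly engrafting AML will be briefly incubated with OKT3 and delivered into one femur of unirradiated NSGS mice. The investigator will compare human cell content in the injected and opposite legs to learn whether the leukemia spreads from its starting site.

This design carries the same hazard as injecting a humanized ossicle. In unirradiated NSGS hosts, OKT3 pretreatment that suffices intravenously fails in bone for approximately half of such samples. Expanding T cells can cause graft-versus-host disease before AML establishes, and a human CD45 stain alone would count them as graft. The mechanism remains uncertain.

Where the question permits, the remedy is intravenous injection after 15–30 minutes with 1 µg OKT3 per million cells, preferably into ossicle-bearing mice. A study of spread, however, requires a local starting point. Here the first thing to try is physical T-cell depletion or blast purification. Increasing OKT3 to 5.83 µg per million cells can also work in bone, although it is unproven in ossicles.

Because laboratories obtain differing results, the chosen preparation should be piloted in 3–5 mice. Measure blood CD3 every 2–4 weeks, counting at least 1% human CD45+CD3+ cells as expansion, and identify leukemia separately by CD33, CD34 or CD14. Begin with depleted cells, and commit the full cohort once the pilot shows T-cell control.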